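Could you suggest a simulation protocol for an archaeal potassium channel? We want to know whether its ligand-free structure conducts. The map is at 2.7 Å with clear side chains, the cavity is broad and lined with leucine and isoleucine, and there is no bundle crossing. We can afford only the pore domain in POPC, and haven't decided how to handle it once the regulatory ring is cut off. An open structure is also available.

Many would worry first about model quality, but clear side chains at that resolution give you a sound start.

The harder decision concerns the cut, because a fragment invites you to hold it in shape. Whenever an outcome depends on a movement, forbidding that movement decides the outcome in advance. A greasy cavity may stop ions by shedding water, and to do that its helices may have to draw together. Pin the backbone and a closed pore could stay wet and pass for open. This happens in simulations of the BK channel. For yours it is a suspicion, which releasing the backbone will test.

Use restraints only to let the cavity fill, and treat both structures alike. Minimize, then run about 50 ns with the backbone held at 1000 kJ/mol/nm². Remove all protein position restraints and run at least 200 ns without voltage, until cavity water and cross-pore helix distances level off. Check that any compaction is modest, reproducible and absent from the open control, with the tetramer intact. Then run five to ten unrestrained replicas of about 1 µs at 300 mV in 1 M KCl. Call the relaxed pore non-conducting if both hydration and current fall well below the control.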